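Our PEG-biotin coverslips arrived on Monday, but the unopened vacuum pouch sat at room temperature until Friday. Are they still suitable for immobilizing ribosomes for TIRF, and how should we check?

They are very likely fine. PEG-biotin surfaces deteriorate mainly through exposure to moisture, oxygen and light, and four days at room temperature in a sealed pouch is little worse than shipping. If the pouch is still tight, put it at -20 °C or the supplier's recommended temperature, and let it warm fully before opening to avoid condensation.

To check, make two channels on one coverslip and image them in buffer alone for background. Treat one with 0.1 to 0.2 mg/mL neutravidin for five minutes and rinse, leaving the other untreated. Add 50 to 100 pM of your labeled, biotin-tethered ribosome complex to both, wait five minutes and wash. You want a few hundred separate spots per field with neutravidin and at least tenfold fewer without. If you use labeled factors or tRNA, also flow those through the untreated channel at working concentration, since they are the tougher test of passivation.

If sticking is high, block for ten minutes with 1 mg/mL BSA or 0.2% Tween-20, rinse and retest. If both channels are nearly empty, try a biotinylated fluorescent oligo. Good oligo binding points to your complexes, while poor binding points to the neutravidin or surface. Replace the batch only if it still fails after blocking and with fresh neutravidin.

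Reseal the spares with desiccant, ideally in single-day portions.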